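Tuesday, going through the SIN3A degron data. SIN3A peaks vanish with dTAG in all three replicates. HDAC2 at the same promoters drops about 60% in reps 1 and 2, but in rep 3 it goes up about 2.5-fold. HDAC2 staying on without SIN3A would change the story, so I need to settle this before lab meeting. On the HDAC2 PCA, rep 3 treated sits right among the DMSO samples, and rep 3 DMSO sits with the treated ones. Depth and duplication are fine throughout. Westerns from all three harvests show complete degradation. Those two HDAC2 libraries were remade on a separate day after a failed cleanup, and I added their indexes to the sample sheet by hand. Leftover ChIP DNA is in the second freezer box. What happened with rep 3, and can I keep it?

I almost certainly swapped the two rep 3 HDAC2 labels, most likely when I typed the indexes into the sample sheet. The numbers fit, because the reciprocal of 2.5 is 0.4, which is the same 60% drop as in reps 1 and 2. Each library also clusters with the opposite condition, and the westerns and SIN3A ChIP show that the treatment worked. Real HDAC2 retention wouldn't make the DMSO sample look treated. I can probably keep rep 3, but I need evidence beyond the PCA before relabeling it.

First I'll compare the sample sheet with my notes from the remake day, the tube labels and the index wells I used, and check the file-to-condition mapping in the pipeline. If the indexes were entered backwards, I'll correct the sheet and rerun. The FASTQ headers alone won't settle it, since they can't tell me which DNA received which index.

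If the records agree or are unclear, I may have switched tubes during the remake. I'll get the leftover ChIP DNA from the second freezer box and run qPCR on three or four strongly responding promoters and a negative region, normalized to input, with rep 1 alongside if there's any left. That takes an afternoon and is worth doing either way. I'll set aside enough DNA for new libraries first.

If the treated DNA is at about 40% of DMSO, the swap happened during library prep or afterwards, and I can relabel with a written record or remake the pair. If the leftover DNA is also reversed, the mix-up probably happened earlier, at the IP or elution. In that case I can't prove identity, so I'll repeat the HDAC2 ChIP from spare chromatin or a fresh harvest.

For lab meeting, I'll show reps 1 and 2 as the result and rep 3 as a suspected swap, with the qPCR if it's ready. Nothing here gives me a reason to change the story.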